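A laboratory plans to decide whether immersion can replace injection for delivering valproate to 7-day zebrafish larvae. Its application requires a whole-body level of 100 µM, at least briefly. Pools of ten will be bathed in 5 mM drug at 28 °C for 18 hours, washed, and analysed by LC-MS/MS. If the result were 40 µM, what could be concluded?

A single closing value is being asked to show whether something ever happened. It can't do so where later processes cancel earlier ones. Two buds on a plant stem may finish equally long even though one dominated for days, because the leader stopped and the other caught up.

The 18-hour extract is as silent about its history as those final lengths. Treating it as a ceiling could lead the laboratory to reject a delivery route that works.

The result would establish only the level at 18 hours. Steady immersion need not produce a plateau: valproate can be near 40 µM at five minutes, triple by one hour to about 2.5% of the bath, and be back near 40 µM overnight. Metabolism may contribute, and the pattern isn't found consistently across laboratories. Before deciding, sample at 5 and 30 minutes and 1, 3, 8 and 18 hours on three days. Include a dip-and-wash control for carryover, and judge the 100 µM requirement against the whole curve.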